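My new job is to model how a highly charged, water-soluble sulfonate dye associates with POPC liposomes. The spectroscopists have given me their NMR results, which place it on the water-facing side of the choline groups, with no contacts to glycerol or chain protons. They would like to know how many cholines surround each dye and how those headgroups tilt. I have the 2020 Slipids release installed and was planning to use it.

Is there any reason to go back to the original parameters? There would be if my solute sat near the esters, because the update puts those at equal depth and worsens sn-1 order without disturbing area per lipid. But this dye touches only choline, and neither quantity I need uses an ester as a reference. Headgroup order is what matters here, and the update describes it better. I'll keep the 2020 release, equilibrate as usual, and calculate choline coordination and tilt. My methods paragraph will mention its weaker description of the sn-1 chain.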